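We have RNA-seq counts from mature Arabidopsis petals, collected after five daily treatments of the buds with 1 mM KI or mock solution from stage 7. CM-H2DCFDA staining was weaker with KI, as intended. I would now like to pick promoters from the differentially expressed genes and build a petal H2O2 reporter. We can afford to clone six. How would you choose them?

Before cloning, find out what those genes were responding to. Sustained KI treatment tends to raise the superoxide signal in mature petals while lowering the H2O2 signal. Ranking by fold change could therefore hand you a promoter that follows superoxide. Experience differs between laboratories, so check this under the exact conditions used for sequencing.

1. Grow a matching batch with mock and KI arms, plus an arm given 5 mM n-propyl gallate to scavenge superoxide.
2. Take stage 14 flowers and allocate sibling petals to two stains, saving others for RNA. Prepare both stains in 50 mM phosphate buffer at pH 7.4.
3. Load one set with 40 µM dihydroethidium (DHE) for 30 minutes. Read this superoxide indicator at 520–600 nm using the 514 nm line.
4. Load the other with 10 µM CM-H2DCFDA for 30 minutes, wash it three times and read 500–570 nm using the 488 nm line.
5. Expect KI petals to be brightest in DHE, and tune that gain on them to prevent saturation. Tune CM-H2DCFDA on mock, check every arm and make no further adjustments.
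6. Quantify the central adaxial blade. For each dye, divide the background-corrected treated signal by its mock counterpart, treating the result as a relative indicator only.

Gallate should bring the DHE ratio below one. If KI takes it above one while reducing CM-H2DCFDA, label your genes as KI-responsive and record both changes. The counts alone cannot tell you which species controls any gene.

To narrow the field, you could blend gallate into the KI treatment until DHE equals mock, without going lower, and test candidates by qPCR. This correction is plausible but has not been validated. Favor genes whose response survives it and runs the opposite way with added H2O2, and test the six finished reporters for specificity before relying on them.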